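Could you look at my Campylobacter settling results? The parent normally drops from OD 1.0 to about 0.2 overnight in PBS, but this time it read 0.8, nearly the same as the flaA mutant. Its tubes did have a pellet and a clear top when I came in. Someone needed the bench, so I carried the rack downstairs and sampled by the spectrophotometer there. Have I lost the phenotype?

Probably not. A pellet with a clear top means the parent had settled, and carrying the rack downstairs most likely stirred it back up. Campylobacter aggregates form a loose sediment that resuspends easily, and liquid that looks clear would not read 0.8. The flaA mutant stays suspended anyway, so mixing would make the two look alike.

If you still have the tubes, stand them somewhere quiet for a few hours or overnight and see whether the parent clears again. That would be reassuring, but I'd record this run as disturbed and repeat it for numbers:

1. Prepare the parent and mutant as usual at OD600 1.0, with three tubes each, keeping the volume, tube type and temperature the same as in your earlier runs.
2. Put the rack where it can stay all night, away from centrifuges and shakers, with a note asking people not to move it.
3. Photograph the tubes in the morning before touching them, so you have a record whatever happens next.
4. Sample with the tubes still in the rack, drawing slowly from just below the surface and taking the same volume each time, well clear of the pellet.
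5. Carry only those samples downstairs in capped tubes, and mix them just before reading, since settling no longer matters at that point.

To confirm the explanation, include a spare parent tube, sample it in place, then carry it downstairs and sample again. A low reading followed by a high one would show that the trip was responsible.

If the top looks clear but still reads high when sampled in place, check the PBS blank and cuvette, and make sure the tip isn't pulling up sediment or clumps from the wall. I'd only suspect the strain if undisturbed parent tubes stay cloudy. In that case, check motility and restreak from the freezer stock, because passage can select variants with altered flagella or flagellar glycosylation.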